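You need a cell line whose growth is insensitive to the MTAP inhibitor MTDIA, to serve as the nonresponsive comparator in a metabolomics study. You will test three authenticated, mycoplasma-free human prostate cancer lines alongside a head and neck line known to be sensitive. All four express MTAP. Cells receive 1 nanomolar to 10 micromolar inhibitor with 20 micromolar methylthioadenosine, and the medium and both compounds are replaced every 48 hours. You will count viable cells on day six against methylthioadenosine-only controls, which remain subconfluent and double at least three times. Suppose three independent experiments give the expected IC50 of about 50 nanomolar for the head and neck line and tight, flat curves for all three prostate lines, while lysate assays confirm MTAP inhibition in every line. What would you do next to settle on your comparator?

Flat curves would mean little if the drug had failed, but the head and neck line responds at the expected concentration, and fresh compounds arrive every 48 hours. All three prostate lines express MTAP and show inhibition in lysates. Some binding could occur after lysis, but a top dose 200 times the sensitive line's IC50 makes poor exposure an unlikely explanation. The controls are dividing and subconfluent, so crowding is not hiding a difference. I believe these lines grow normally for six days.

Does that make them insensitive? Blocking MTAP does not stop division directly. Methylthioadenosine accumulates, salvage of adenine and methionine falls, and polyamine synthesis and methylation can be disturbed. Existing polyamines and methyl marks may sustain a cell for several divisions before they become limiting. My controls are only guaranteed to have doubled three times, and the positive control shows that this is long enough for that particular line. Prostate cells often have unusually active polyamine metabolism, so I cannot assume that their reserves or timing are the same.

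Suppose a line doubles every two days and the drug slows it by 20 percent from day five onward. On day six it would be only about 7 percent below control, which could pass for a flat curve. By day eighteen it would be about 60 percent below. Repeating the six-day assay would miss that every time. I would then label a slow responder as nonresponsive, and might dismiss metabolic changes shared by both lines as irrelevant to growth when they were actually the cause of its inhibition.

I cannot say that a delayed response is more likely than true resistance, but it is plausible enough to justify a few flasks before paying for metabolomics. I will grow all three lines for about three weeks with methylthioadenosine, with or without 10 micromolar MTDIA, keeping the same feeding schedule and passaging before confluence. I will choose a line only if its cumulative population doublings still match its control at the end.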